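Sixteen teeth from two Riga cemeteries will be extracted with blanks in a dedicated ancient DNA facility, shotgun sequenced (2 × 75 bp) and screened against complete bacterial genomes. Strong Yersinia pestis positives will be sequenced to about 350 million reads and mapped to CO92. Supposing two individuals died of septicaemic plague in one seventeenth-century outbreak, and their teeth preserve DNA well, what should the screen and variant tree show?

Let's begin with what gets into a tooth. In septicaemic plague, bacteria circulate through the pulp, so well-preserved teeth can retain Y. pestis DNA, usually as a small fraction among human and soil sequences.

Could modern DNA imitate that? Blanks share our reagents and laboratory handling but were never buried or excavated, so they cannot cover every route. Still, excavators are an implausible source of plague DNA, and laboratory contamination would have to supply genome-wide coverage in particular teeth while sparing the others and the blanks. Stray amplicons cannot do that. Modern genomic DNA would also lack terminal cytosine deamination and would fall with a modern strain on the tree. This risk is small and readily checked.

Next, we are comparing short, damaged fragments in a mixture with a modern reference. Damage and reads from related soil bacteria do not cancel between our two samples, and they can add false private variants. With adequate depth, trimming of damaged ends, repeat masking and strict calling, they might slightly lengthen a terminal branch, but are unlikely to overturn the many positions that determine lineage. As a rough guide, if 0.1–1% of 350 million reads are unique plague fragments of about 50 bases, we get 4–40-fold coverage.

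So we expect the screen to pick out the two victims, with short, damaged reads spread across the Y. pestis chromosome and its plasmids, matching it better than Y. pseudotuberculosis. Blanks should be negative, and teeth from uninfected people should show at most scattered hits to conserved sequences. On the tree, the two genomes should be identical or nearly so at confidently called sites. They should cluster within the post-Black Death European lineage of the second pandemic, near other genomes from roughly the fifteenth to seventeenth centuries and apart from modern CO92.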